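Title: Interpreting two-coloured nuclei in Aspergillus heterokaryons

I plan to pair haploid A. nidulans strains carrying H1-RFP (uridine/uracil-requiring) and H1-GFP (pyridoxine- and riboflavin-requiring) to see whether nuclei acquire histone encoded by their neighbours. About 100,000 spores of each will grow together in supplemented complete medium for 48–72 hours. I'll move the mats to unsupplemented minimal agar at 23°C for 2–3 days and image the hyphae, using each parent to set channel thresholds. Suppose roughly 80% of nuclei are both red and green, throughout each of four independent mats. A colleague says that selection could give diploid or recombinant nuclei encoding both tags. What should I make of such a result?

Diploids do arise in A. nidulans heterokaryons, but rarely, at very roughly one per million conidia, and recombinant haploids require further rare events. The heterokaryon already grows on minimal agar by complementation, so a diploid has little opportunity to take over in 2–3 days at 23°C. It would form a local sector, which cannot explain 80% of nuclei throughout four independent mats. Sexual recombinants would be confined to fruiting bodies on this timescale.

Histones, meanwhile, are translated in the shared cytoplasm and can be imported by any nearby nucleus. Your result would mean that nuclei routinely acquire H1 encoded by their neighbours.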